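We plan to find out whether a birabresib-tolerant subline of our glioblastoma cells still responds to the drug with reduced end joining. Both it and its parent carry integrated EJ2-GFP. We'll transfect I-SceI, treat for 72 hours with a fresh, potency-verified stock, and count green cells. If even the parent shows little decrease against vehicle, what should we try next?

**Best answer.** Degraded drug is the usual suspect, but your stock is verified. Consider instead that the treatment acts on the very system that produces your measurement, where a second effect can exaggerate or cancel the first. In Raman microscopy of liquid crystals, the voltage that turns the molecules also shifts the focus, so brightness misreports how far they turn.

Your voltage is birabresib, which can make glioblastoma EJ2-GFP cells green without nuclease. Nobody has established why. The added cells could make a responsive parent look resistant, and the subline's background needn't be the same.

So run both lines with and without I-SceI, under drug and vehicle, keeping dose and timing identical. Look at the nuclease-free wells first. If drug lifts them appreciably, switch to non-replicating plasmids cut before transfection, in colours distinct from the resident GFP. Pretreat for two hours, read at 24, and check that the cell cycle hasn't shifted. Correct each treatment with a transfection marker and parallel intact plasmids, then compare inhibition between the lines.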